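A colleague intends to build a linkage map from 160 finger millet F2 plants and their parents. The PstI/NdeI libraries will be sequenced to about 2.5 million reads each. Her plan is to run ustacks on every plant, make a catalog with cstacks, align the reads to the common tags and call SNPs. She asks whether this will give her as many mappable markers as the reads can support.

The plan needs two changes, both in how the reference is built.

The first concerns merging. In some finger millet PstI/NdeI libraries, cstacks loses shared tags once samples reach about a million reads, and the deeper tags are the ones that vanish. Her depth is well into that range, and no error would warn her.

The second concerns near-identical reference tags, which hide SNPs, probably because they are alleles that each draw their own reads. In finger millet, collapsing them can more than double the SNPs from a cstacks reference filtered at 50% presence. The gain is far more modest at 70%, and it may be smaller with the merge below.

She should proceed as follows.

1. Run ustacks on each plant as planned.
2. Label every consensus sequence with its sample, and pool them all in one FASTQ file with placeholder quality scores.
3. Run ustacks on that file with -m 1. Start at one mismatch, and adjust so that alleles join while the two subgenomes' copies stay separate.
4. Count the distinct samples behind each tag, and retain tags found in 50% or 70% of plants.
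5. Run all-against-all blastn, and keep one tag per group with at least 98% identity.
6. Align the reads and call SNPs. Each presence threshold finds SNPs that the other misses, so she can build both references and pool the calls.
7. Remove tags whose SNPs give conflicting genotypes in 20% or more of the progeny.

As a check, she can run both merges on the parents and the deepest progeny, with matching mismatch and presence settings. Similar counts would make either acceptable. If ustacks finds nearly all the cstacks tags and many more, she should screen the extras for repeats and excess heterozygosity, since their genotype accuracy has yet to be established.

I recommend that she map against the collapsed reference from the second ustacks round.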